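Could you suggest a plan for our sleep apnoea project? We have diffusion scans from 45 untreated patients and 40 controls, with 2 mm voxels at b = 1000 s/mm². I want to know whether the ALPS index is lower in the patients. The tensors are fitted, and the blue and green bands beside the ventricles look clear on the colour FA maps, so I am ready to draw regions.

A voxel's colour shows only its dominant fibre direction. Even your clearest bands can hide left–right fibres that raise Dxx and inflate ALPS, perhaps unequally between groups, while FA looks normal.

Before drawing, divide the middle tensor eigenvalue by the smallest and black out colour-map voxels above 1.8. That cutoff is empirical, so confirm on pilot scans that it darkens known crossings and spares coherent tracts. Blinded to diagnosis, put 2 × 2 voxel regions in the surviving blue and green of each hemisphere. Report ordinary placement too, since masking lowers ALPS partly by construction.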